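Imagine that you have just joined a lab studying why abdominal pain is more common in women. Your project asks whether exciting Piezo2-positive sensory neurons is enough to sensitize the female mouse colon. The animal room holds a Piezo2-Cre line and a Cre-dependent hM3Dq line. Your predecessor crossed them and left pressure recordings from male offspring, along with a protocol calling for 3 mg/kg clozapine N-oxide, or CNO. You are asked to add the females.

Follow that protocol and you can expect to kill them. You might suggest a smaller dose, but females can struggle to breathe at around a hundredth of the usual amount. You might suggest the intrathecal route, but that brings dyspnea as well. We suspect lung-innervating neurons, though this is unproven. Neither males nor Cre-negative females will warn you, because both tolerate the drug.

So decide at the start which neurons get the receptor. Take mice with Piezo2-Cre alone. Put about 5 µL of retrograde hSyn-DIO-hM3Dq-mCherry AAV in 20 µL of saline, and inject four spots in the colonic muscle, spanning a centimeter, three centimeters from the anus. Wait two months. Now measure a baseline, give 2 mg/kg CNO intraperitoneally, watch their breathing, and measure again within one to two hours. Look for mCherry in T13–L2 and L6, with none in L4.

And run males alongside, testing the interaction with sex. If they sensitize and well-labeled females do not, that may be biology, although the evidence is thin. Do not chase it with extra drug.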